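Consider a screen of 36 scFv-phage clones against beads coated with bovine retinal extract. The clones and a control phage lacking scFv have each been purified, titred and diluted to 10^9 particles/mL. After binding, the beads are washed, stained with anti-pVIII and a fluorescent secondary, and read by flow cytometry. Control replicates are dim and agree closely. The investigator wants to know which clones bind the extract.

Keep the conventional wash, and divide each clone's geometric mean fluorescence by the control average. Take ratios of at least two, an arbitrary cutoff, forward to tissue sections.

Washing first can mislead when titres vary, because abundant phage stick nonspecifically and make high producers look like binders. In that setting, adding anti-pVIII with free phage still present can flatten the background. Here, however, every sample contains the same concentration of phage. No clone gains from its yield, and the matched control already measures the relevant background, so the staining order needs no change.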